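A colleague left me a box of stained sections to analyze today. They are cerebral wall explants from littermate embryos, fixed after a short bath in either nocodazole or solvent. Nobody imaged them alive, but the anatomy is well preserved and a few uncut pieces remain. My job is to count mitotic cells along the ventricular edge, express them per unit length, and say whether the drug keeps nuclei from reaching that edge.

My first instinct is to put an identical counting window on every section. But would it sample the same number of progenitors? When microtubules depolymerize, these cells shorten and their endfeet widen. The wall gets thinner while its apical edge becomes perhaps 20–30% longer. My window could therefore hold about a fifth fewer mitoses even if every nucleus arrived on time.

So the first measurement has to be length. With only fixed material, I'll choose anatomical landmarks recognizable in both groups, match the section levels, and follow the curve of the ventricular edge between them. Treated length divided by littermate control length gives me the expansion factor, s. I can't borrow a typical value, since findings differ among laboratories and our dose and mounting may matter.

Next I'll count each treated explant and put it back on the control scale:

**Corrected density = s × 100 × count / traced length in μm.**

Counting every apical mitosis from one landmark to the other does the same job, so I can use those totals to check my arithmetic.

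I also want separate evidence of spreading. I'll measure wall thickness, then stain the uncut pieces for ZO-1 and view them en face. If mean endfoot area has risen by about s², the surface has expanded equally in both directions, and sections of equal thickness need s² as the multiplier. That could turn an apparent loss into a gain.

My table will show raw density, s and corrected density, and the error on the comparison will include the error in s. If the surface proves unchanged, the raw values stand.

Only then will I interpret anything. A remaining shortfall would fit impaired apical migration. However, the drug can also hold cells in mitosis, so measuring how many arrivals were blocked would take time-lapse imaging.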